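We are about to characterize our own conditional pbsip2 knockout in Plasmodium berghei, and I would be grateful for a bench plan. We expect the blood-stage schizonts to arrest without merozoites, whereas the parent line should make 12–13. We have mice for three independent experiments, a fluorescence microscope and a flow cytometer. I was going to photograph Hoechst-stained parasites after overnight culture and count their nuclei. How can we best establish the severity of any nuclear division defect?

Plasmodium keeps its nuclear envelope intact while its chromosomes segregate, so one nucleus can hold several Hoechst foci. In this knockout, you can find more than ten foci in over a third of schizonts and more than ten Giemsa nuclei in only a few percent. Your photographs alone would make the defect look much milder than smears would. A missed final division is the likely cause, though merging of adjacent nuclei in Giemsa and differences in sample handling and imaging may contribute. Plan on two counts.

Begin parallel, synchronized cultures of mutant and control six hours after the mice receive mature schizonts. Prepare Giemsa thin smears every second hour between about 18 and 28 hours after injection, so that you sample beyond control maturity. Record nuclear number and the presence of merozoites as separate observations.

With the final smear, incubate a portion of each culture in 1 µg/ml Hoechst 33342 in PBS at 37°C for ten minutes, then count foci, reading them as chromosome sets.

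In each of your three experiments, score 100 schizonts per stain and condition with the labels hidden. Apply the categories 2–5, 6–10 and more than 10 to both stains. Judge mutant Giemsa against control Giemsa, and mutant Hoechst against control Hoechst. Even the foci should fall somewhat.

Use your cytometer to compare the Hoechst signal of schizonts. Similar DNA content speaks against a large replication failure without ruling out a modest one.

Since your question concerns division itself, confirm that segmented controls give the same answer with both stains, and revise the scoring otherwise. For a gap found only in unsegmented parasites, arrange electron microscopy or an envelope marker. Foci enclosed together indicate undivided nuclei, and foci enclosed singly indicate a Giemsa undercount.

Meanwhile, report "Giemsa nuclei" and "Hoechst foci" individually, and describe many foci with few nuclei and normal DNA content as probable segregation without the final nuclear division.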